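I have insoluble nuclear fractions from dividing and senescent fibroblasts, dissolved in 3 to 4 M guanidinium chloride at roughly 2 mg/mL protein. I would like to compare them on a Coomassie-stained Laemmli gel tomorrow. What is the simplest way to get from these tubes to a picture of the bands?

You can skip cleanup, although guanidinium precipitates SDS and would disturb an unmodified run. Dilute every extract to 3 M with water, boil four volumes with one of 5× Laemmli buffer, and load matched protein amounts promptly. Hold at 80 V until precipitate has appeared in the wells and the dye is in the stacking gel. Only then cut the power, flush the wells, change the running buffer, and resume. The deposit does not mean your protein is gone. Validation is sparse, so compare known proteins with and without guanidinium in distant lanes.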